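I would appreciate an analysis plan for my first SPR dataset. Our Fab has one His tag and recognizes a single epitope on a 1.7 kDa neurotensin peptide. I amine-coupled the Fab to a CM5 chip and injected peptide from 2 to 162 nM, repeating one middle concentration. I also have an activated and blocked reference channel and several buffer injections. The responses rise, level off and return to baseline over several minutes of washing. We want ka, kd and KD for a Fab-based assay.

Use ordinary double referencing and a global 1:1 fit. Small peptides can cause trouble when a Fab is held on an anti-His chip by one tag, because binding can apparently release Fab in a way that blanks cannot correct. That calls for shortened association windows and separate dissociation fits with a free offset. Your Fab is attached covalently, so its tag plays no part in holding it, and your level plateaus and return to baseline agree with a stable surface.

1. Zero each curve just before injection and align the injection start times.
2. Inspect the reference channel for peptide binding, then subtract it to remove bulk refractive index changes.
3. Subtract the reference-corrected buffer injections to remove drift and systematic injection disturbances.
4. Overlay the corrected curves. Confirm that the repeats agree and that no downturns or negative tails emerge as concentration increases.
5. Fit both phases at all concentrations together to dR/dt = ka × C × (Rmax − R) − kd × R. Here R is response, Rmax is binding capacity, and C is the molar peptide concentration, set to zero during washing. Share ka, kd and Rmax. Keep the whole association phase and let dissociation approach zero, since trimming would waste information and an offset would add a needless parameter.
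6. Calculate KD = kd/ka.
7. Check that the residuals have no systematic pattern. Rmax should be no more than about 1.7/50, or 3.4%, of the immobilized Fab response. It may be lower because coupling can inactivate some Fab.
8. If the plateaus reach equilibrium and span the KD, fit Req = Rmax × C/(KD + C), where Req is the plateau response. This KD should agree with the kinetic value.
9. Report the constants, temperature, buffer and any exclusions, and state that you measured an amine-coupled Fab, because antibody format and attachment can affect affinity.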